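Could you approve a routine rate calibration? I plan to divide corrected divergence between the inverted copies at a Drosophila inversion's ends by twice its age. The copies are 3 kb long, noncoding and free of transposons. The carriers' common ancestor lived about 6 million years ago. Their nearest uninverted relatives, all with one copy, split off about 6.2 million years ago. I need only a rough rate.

**Reply:** Transposons would bring their own histories, but your segment has none.

You are equating the ages of two events, which fails if one long preceded the other. An inversion can break between old tandem duplicates and mimic copies made by staggered breaks, so that their divergence overstates its age. That requires a long interval in which the duplication could have arisen unseen, as a distant single-copy outgroup allows.

Your single-copy relatives leave only about 0.2 million years for both events, around 3% of the total. There is no room for a substantially earlier duplication on that branch. Go ahead with r = K/(2T), taking T as about 6.1 million years.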